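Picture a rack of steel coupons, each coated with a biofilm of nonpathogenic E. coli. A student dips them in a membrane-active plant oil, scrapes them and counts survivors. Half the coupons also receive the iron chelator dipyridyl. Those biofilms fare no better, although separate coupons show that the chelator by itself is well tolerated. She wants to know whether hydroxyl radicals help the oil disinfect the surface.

Measure the radical signal in biofilms that received both substances before you interpret their survival. You see, adding a chelator does not guarantee that you have removed radicals. Combine it with membrane damage, and a dose that seemed innocent can produce more signal, more broken DNA and more death. Her tolerance control would miss all of that. With some oils dipyridyl really does protect, and the evidence for reversal is slim, so she has to find out which case is hers.

Have her grow three independent batches and apply oil or vehicle with 0, 250 or 500 µM dipyridyl. She should plate dispersed cells and measure hydroxyphenyl fluorescein staining by cytometry, including unstained samples. Within each dose, she subtracts the log count with oil from the log count with vehicle.

Did fluorescence and killing fall together? Radicals may matter. Did fluorescence return to background while killing continued? They are probably dispensable. Did fluorescence hold or rise? Then she cannot tell.

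In every case, she should repeat both measurements without chelator on anaerobically grown biofilms in oxygen-free medium. If killing matches that in air, the oil can work without reactive oxygen.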